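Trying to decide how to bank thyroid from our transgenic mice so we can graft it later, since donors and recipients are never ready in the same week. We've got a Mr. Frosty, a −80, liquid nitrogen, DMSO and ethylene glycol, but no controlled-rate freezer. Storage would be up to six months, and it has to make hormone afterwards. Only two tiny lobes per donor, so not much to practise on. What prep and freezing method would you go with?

I'd slow-freeze small fragments in 10% DMSO using the Mr. Frosty, then store them in liquid nitrogen. Thyroid tolerates freezing well and can make hormone after grafting, so you don't need a controlled-rate freezer.

1. Collect the lobes into cold medium, trim off fat and muscle, and cut each into two or three pieces no more than 1 mm thick. Skip digestion, which loses tissue and damages follicles. If you'll inject into the spleen, aim for about 0.7 mm, as finely minced pieces can disappear there, probably from cutting damage. That may not hold in every lab, so check survival in your pilot.
2. Put each donor's pieces in one cryovial with 1 ml of cold HEPES-buffered DMEM containing 10% DMSO and 20% FBS. Adding 0.1 M sucrose helps limit ice damage.
3. Leave on ice for 20 to 30 minutes so the DMSO penetrates.
4. Transfer to the Mr. Frosty, filled with fresh isopropanol, and leave at −80 overnight.
5. Move to nitrogen vapour the next day, since tissue deteriorates over months at −80.
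6. On grafting day, thaw at 37°C until the ice has just gone. Wash for five minutes each in 5%, 2.5% and no DMSO, keeping any sucrose until a final plain rinse.
7. Rinse off the serum and graft within an hour or so, ideally under the kidney capsule. Allow one donor per recipient initially, as some follicles will be lost.

Practise on surplus wild-type littermates, and move the pieces between washes in a dish under the dissecting scope, because they stick inside pipette tips and vanish during aspiration.

Before banking valuable donors, compare fresh and frozen grafts in three or four hypothyroid recipients each, with ungrafted controls to reveal remnant regrowth. Measure T4 and TSH at four and eight weeks, then look for colloid-filled follicles. Frozen grafts may lag, so allow up to sixteen weeks if they're still catching up.

If recovery is poor, try 1.5 M ethylene glycol with 0.1 M sucrose on the same schedule. Vitrification is another option, but its tight timing takes more practice. For gaps of only a day or two, simply keep the fragments in culture.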